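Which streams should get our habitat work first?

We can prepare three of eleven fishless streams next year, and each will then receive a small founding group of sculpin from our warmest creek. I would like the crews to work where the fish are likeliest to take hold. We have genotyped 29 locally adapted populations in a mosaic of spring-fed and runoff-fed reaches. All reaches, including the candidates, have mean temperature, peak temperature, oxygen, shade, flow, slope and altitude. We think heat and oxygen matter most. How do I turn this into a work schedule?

Schedule the streams with the lowest geometric genomic offset first. That score weights environmental differences by their estimated effects on allele frequencies, so your schedule depends on how you estimate those effects.

The important choice is to give each variable its own latent factor mixed model. It is tempting to enter all seven at once, but warm reaches also tend to be low, unshaded and poorer in oxygen. With 29 populations, a joint model shares out their effects erratically, and you could do worse than by ignoring the genetics. Individual fits double-count, which is usually the smaller error if the real drivers are on your list.

Start by centering and scaling the environmental matrix X, and apply that scaling to the candidates. Build the frequency matrix Y from every SNP that passes quality and frequency filters, since picking outliers offers no dependable gain. Choose K, the number of latent factors, from a genetic PCA. Then run:

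```r
library(LEA)
B <- sapply(seq_len(ncol(X)), function(k)
  lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)
offset <- rowSums((D %*% t(B))^2) / nrow(B)
```

Each row of D holds one stream's scaled differences from the source creek. This computes dᵀBᵀBd/L over L SNPs, retaining the cross terms that summed single-variable offsets would miss.

Before booking crews, rerun it without each population in turn. Compare the order with squared Euclidean distance and with a joint fit on the leading environmental PCs, keeping about 95% of variance and projecting the candidates onto them. That PC fit is also worth considering if your measurements prove to be mere proxies. Start with streams that rank well throughout.

The support comes from simulations, without inbreeding depression, and real data may behave differently. Your extreme source is the favorable case, but the scores still cannot tell a funder the probability of success.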